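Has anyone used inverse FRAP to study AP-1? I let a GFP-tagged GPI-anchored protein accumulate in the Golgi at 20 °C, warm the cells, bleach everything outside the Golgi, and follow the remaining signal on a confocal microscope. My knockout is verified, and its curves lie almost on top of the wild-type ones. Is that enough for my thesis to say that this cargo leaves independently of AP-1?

Your curve arises as unbleached molecules cross the edge of your measuring region, and each departure counts equally whatever carries it. AP-1-deficient cells can export cargo in microtubule-dependent tubules that seem to be unsorted, fast enough to match wild type. So far you have shown only that bulk exit speed is preserved.

Repeat both genotypes with and without 10 µM nocodazole, present for four hours before warming and throughout the recording. The Golgi will scatter, so use a marker to spare all stacks from bleaching and to measure them. Make sure wild-type cells still export under your temperature protocol.

Fit F(t) = A·exp(−t/τ) + C and compute knockout τ over wild-type τ in each condition, using independent repeats. A ratio that rises in nocodazole suggests that microtubules were covering a defect. It supports a role in microtubule-independent export, without telling you AP-1's normal share.

Next, film unbleached cells without the drug, adding a cargo that normally travels separately. Excess tubules containing both suggest missorting. Mixing has been examined in few cells, so compare with your own wild type.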